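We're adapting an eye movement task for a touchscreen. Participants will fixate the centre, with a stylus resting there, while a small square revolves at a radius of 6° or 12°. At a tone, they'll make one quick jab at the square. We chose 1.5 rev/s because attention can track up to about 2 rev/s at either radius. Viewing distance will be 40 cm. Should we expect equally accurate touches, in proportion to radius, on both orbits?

I wouldn't count on it. Your figure tells you when people lose track of an object, and says little about when they stop being able to hit it. An output can deteriorate while the information guiding it is still good, and it needn't even depend on the same variable.

The eye version of your task shows this. Saccades land well inside the orbit at easily tracked rates, and their shortfall appears to follow distance travelled per second more than turns per second. Your squares move at 57 and 113°/s, where saccades reach about 0.71 and 0.57 of the radius. The cause is unknown, so I can't tell you that the hand does likewise. If it does, touches will fall proportionally shorter on the outer orbit, and you could wrongly blame peripheral vision.

Find out before fixing the rate. Pilot both radii with stationary squares and at 10, 20, 40, 60 and 115°/s. Record every touch, however far from the orbit, and plot gain, which is movement amplitude divided by radius, against linear speed. Then put your ceiling where gain drops to the lowest value you can accept. For saccades, 0.85 corresponds to about 20°/s, or 0.53 rev/s at 6° and 0.26 rev/s at 12°. Start from those, and go faster only if the stylus gain holds up.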